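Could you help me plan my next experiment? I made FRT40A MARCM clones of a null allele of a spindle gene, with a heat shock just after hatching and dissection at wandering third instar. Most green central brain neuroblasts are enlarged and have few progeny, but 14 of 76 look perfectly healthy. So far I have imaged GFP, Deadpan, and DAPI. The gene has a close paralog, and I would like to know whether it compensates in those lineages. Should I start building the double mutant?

First find out whether the healthy clones are mutant. Central brain neuroblasts can heritably shut off an intact tub-GAL80, giving green lineages that never recombined. That alone could explain a minority the size of yours.

1. Put a ubiquitous, GAL4-independent RFP on the GAL80 arm, distal to FRT40A, and repeat the cross with a single GAL4 copy. Image RFP in your fourth channel. True clones lose it, whereas heterozygous ones keep it. UAS-RFP would light up in both.
2. Raise siblings without heat shock on the same food, at the same temperature, to the same age. Count neuroblast clones per lobe, including zeros, and divide by the induced rate to estimate the false fraction. Add heat-shocked larvae lacking FLP if possible, since leaky FLP yields real clones.
3. Have RFP scored blind to phenotype in every clone. Report the failures and recalculate penetrance among verified mutants.

If the false fraction is near your 18%, the present data fit full penetrance. The paralog becomes worth pursuing, along with protein perdurance, if RFP-negative clones also look healthy.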